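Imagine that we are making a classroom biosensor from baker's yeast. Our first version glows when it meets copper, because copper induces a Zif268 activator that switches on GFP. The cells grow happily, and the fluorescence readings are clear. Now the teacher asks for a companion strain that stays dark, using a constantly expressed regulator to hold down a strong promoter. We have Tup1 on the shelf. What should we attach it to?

Attach it to TetR, and give the GFP promoter four tet operators. You were probably reaching for Zif268, but with Tup1 attached, even moderate expression can leave you without a colony to pick. Nine bases make a short address, repeated around the genome, and the likely result is that essential genes get switched off. Our happy activator never posed that danger. TetR's address has nineteen bases, so the reporter goes dark while colonies grow normally. The evidence on growth is thin, so check your plates against an empty-vector control.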